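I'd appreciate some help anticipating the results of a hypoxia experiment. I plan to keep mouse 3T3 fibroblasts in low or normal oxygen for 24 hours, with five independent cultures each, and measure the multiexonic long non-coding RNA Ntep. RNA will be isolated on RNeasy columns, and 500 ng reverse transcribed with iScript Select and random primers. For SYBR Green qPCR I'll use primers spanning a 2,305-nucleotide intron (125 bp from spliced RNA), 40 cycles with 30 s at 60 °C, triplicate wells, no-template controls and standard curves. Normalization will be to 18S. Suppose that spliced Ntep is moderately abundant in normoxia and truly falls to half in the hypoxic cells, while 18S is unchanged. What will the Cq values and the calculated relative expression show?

Ntep should come up about one cycle later in the hypoxic samples, while the 18S Cq stays the same. That gives a ΔΔCq of about +1 and a relative expression of about 0.5, with normoxia set to 1.

Each cycle roughly doubles the product, so half as much template needs one extra cycle to reach threshold. As an illustration, Ntep might move from 25 to 26 while 18S remains at 12, taking ΔCq from 13 to 14. If your standard curve gives 90% efficiency, the shift will be about 1.08 cycles, and the efficiency-corrected result will still be 0.5. Dilute the cDNA enough to keep the very abundant 18S within its standard curve.

RNeasy preparations can carry some genomic DNA, but that should not blunt the difference here. Genomic DNA or unspliced RNA would give a 2,430 bp product, which amplifies very poorly in a 30-second step at 60 °C compared with the 125 bp spliced product. Ribosomal RNA so greatly outnumbers its gene copies that residual DNA is also negligible in the 18S assay, and random primers copy both RNAs well.

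You should see a single Ntep melt peak and blank or very late no-template controls. With typical variation of a few tenths of a cycle between cultures, five per group should resolve the twofold fall clearly.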